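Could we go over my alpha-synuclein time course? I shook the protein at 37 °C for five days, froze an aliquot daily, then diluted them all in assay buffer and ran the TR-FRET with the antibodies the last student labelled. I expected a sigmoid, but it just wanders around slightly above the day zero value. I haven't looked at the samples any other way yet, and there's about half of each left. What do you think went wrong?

My first guess is that the protein hasn't aggregated much, since unseeded alpha-synuclein can stay in its lag phase for over five days. But the inherited antibodies are untested, and TR-FRET alone can't distinguish a failed reaction from a failed assay.

Start with thioflavin T. Thaw and mix each aliquot, then read about 5 µl in 100 µl of 20 µM ThT, exciting at 440 nm and collecting at 485 nm. Also spin a little of days zero and five at 20,000 g or more for 30 minutes, and run supernatant and pellet on a gel. Borrow some known fibrils as a positive control if you can.

- If ThT is flat and the protein stays soluble, the aggregation failed. Repeat at about 5 mg/ml in PBS, shaking at 1,000 rpm and 37 °C for seven days, with a heated lid to limit condensation. A glass bead helps. Include a tube with 1 to 5% sonicated seeds, which should aggregate within a day or two with little lag.
- If fibrils are present, you may be outside the assay's range. Excess protein separates donor and acceptor antibodies onto different molecules, which flattens the signal. Run tenfold dilutions of days zero and five from 1 µM to 10 pM. A signal that rises on dilution confirms this hook effect. Sonicate briefly first, because settling clumps could explain the wandering.
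- If known fibrils give nothing at any dilution, suspect the antibodies or reader settings. Check for a delay of about 50 to 100 µs and donor counts well above buffer, then dot blot each conjugate against fibrils. Find out which clones were labelled, too. You need an aggregate-selective pair or the same monoclonal carrying each dye, as two ordinary antibodies against different epitopes also detect monomer.

If the antibodies prove unusable, ThT and the gel can still give you this time course. Split the remaining samples into small portions at the first thaw, and next time follow ThT daily so you know when to stop shaking.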